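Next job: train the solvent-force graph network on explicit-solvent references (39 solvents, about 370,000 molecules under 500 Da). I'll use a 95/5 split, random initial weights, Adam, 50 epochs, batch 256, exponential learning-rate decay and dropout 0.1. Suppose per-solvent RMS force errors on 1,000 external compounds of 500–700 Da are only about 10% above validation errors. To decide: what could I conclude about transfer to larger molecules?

The external compounds all lie above the training mass range, so they test extrapolation in size directly. The validation set, roughly 18,500 molecules, supplies a well-determined baseline, and 1,000 external compounds should be enough to reveal any substantial deterioration. A small increase is physically reasonable, since solvent forces on an atom depend largely on its local surroundings, and larger molecules mostly reuse the same environments.

This is only one random initialisation, so could it be a lucky one? About 350,000 training molecules at batch 256 for 50 epochs means roughly 70,000 updates or more, with a decaying learning rate. Runs of that size generally settle at very similar aggregate errors, with a spread that I would roughly put at a few percent. Both errors also come from the same trained network, so a generally better or worse fit would move them together and largely cancel in the ratio. To overturn the reading, the seed would have to hide a large size-specific failure across 1,000 compounds and all the solvents, which is implausible. Another seed might shift the 10% figure a little, but the decision does not need repeat training.

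I could conclude that the network transfers well to 500–700 Da compounds of the kind tested, predicting solvent forces in these solvents with only about 10% more RMS error than on molecules in its training size range.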